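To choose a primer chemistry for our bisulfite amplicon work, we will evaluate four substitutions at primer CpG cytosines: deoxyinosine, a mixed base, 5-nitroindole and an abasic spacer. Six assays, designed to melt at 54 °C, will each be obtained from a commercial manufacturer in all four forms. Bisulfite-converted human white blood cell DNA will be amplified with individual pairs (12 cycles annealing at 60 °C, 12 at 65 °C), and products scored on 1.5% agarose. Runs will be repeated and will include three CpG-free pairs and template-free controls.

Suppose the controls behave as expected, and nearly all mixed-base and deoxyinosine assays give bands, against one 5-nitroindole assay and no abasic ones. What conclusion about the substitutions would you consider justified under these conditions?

A faulty batch could mimic a poor chemistry, but it would have to disable eleven of twelve separately synthesised primer pairs while sparing nearly all the others. Shipping damage would hardly be so selective. A modification-specific synthesis fault is conceivable but unlikely for routine commercial products, and the supplier's mass spectra would reveal it.

The chemistry readily explains the pattern. Mixed bases supply a matching primer, and inosine still forms hydrogen bonds. Nitroindole only stacks, while an abasic spacer neither pairs nor stacks. Both can also stall polymerase when the incorporated primer is later copied.

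Stringency matters more to the scope of the conclusion. Annealing is 6–11 °C above the nominal melting temperature, with only 24 cycles, so modest destabilisation could erase a band. Successful mixed-base and inosine reactions show that the programme is workable, although it may magnify the differences.

The justified conclusion is that mixed bases and deoxyinosine support amplification much more reliably than 5-nitroindole or abasic spacers under this protocol, and are the two to take forward. The gels do not show that the others would fail with cooler annealing, or that either successful chemistry amplifies methylated and unmethylated templates equally.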